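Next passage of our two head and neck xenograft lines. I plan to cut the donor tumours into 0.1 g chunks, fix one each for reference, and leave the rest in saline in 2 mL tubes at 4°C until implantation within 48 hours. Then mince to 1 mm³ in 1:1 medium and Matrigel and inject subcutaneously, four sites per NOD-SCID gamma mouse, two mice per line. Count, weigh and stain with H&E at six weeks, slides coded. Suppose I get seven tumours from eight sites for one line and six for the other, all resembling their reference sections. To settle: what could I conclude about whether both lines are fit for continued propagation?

A xenograft regrows from whichever viable tumour cells survive in the minced fragments, supported by Matrigel until host vessels arrive. Chilling slows metabolism sharply, so small chunks tolerate the loss of their blood supply far longer than they would warm.

Could up to 48 hours in cold saline kill enough cells to mislead me? Some will die, but that would lower the take rate or delay growth, and could not make an unfit line look fit. With 13 of 16 sites growing, enough evidently survived. The reference pieces are fixed before storage, so matching histology on coded slides also shows that the hold left no evident change in the resulting tumours.

I could conclude that both lines are fit for continued propagation under this procedure, with takes of about 88% and 75% at six weeks and preserved morphology. A few empty sites are ordinary, and a difference of one tumour, with two mice per line, does not rank the lines. I would passage both from well-grown tumours.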